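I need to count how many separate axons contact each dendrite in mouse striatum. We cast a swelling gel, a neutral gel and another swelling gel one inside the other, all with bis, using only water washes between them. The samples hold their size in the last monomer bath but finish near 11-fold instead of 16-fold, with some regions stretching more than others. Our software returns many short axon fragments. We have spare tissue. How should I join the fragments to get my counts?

A quick count could score one broken axon as several inputs, while aggressive joining could merge unrelated axons. Check the specimen before tuning the software.

Your stabilizer is holding, so the shortfall lies in the final swelling. Bis gels retain bound, unreacted vinyl groups despite washing, and each later gel can graft onto them. Those connections could explain restricted, patchy expansion, although poor sodium acrylate or excess bis could also limit swelling. Try removing the vinyl groups before lowering bis, which risks fragile gels.

Take spare tissue through the first expansion. Bathe it in pure water containing only 0.2% ammonium persulfate and 0.2% TEMED, shaking gently for 2.5 hours at 37 °C. Rinse in water for half an hour at that temperature and half an hour at room temperature. Cast the neutral gel, repeat the bath and rinses, check your labels, and cast the last gel.

Improvement is not guaranteed, so run an adjacent slice your old way. Register both to their unexpanded images and compare scale, warping and axon continuity. Count inputs once thin axons can be followed reliably.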